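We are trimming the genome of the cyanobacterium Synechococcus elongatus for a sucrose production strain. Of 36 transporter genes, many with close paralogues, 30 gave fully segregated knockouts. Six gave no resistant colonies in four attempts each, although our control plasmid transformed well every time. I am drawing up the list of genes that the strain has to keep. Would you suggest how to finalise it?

Keep the six off that list for now, and mark them "undetermined, no transformants". Your control shows that the cells take up DNA. It says nothing about those six constructs or loci, whose defects would spoil all four attempts alike.

1. Gauge what an empty plate means. Assuming essential genes always fail, the essential share of failures is p/[p + (1 − p)f]. Here p is the essential fraction of your targets, and f is the failure rate among dispensable ones. With illustrative values of 0.05 and 0.15, only about a quarter are essential. Neither value is established for your set, so try a range for p and measure f on genes known to be removable.
2. Check whether anyone has verified a fully segregated knockout. Keep fitness predictions in another column.
3. Otherwise, supply a regulated copy at a neutral site, delete the native gene using redesigned arms, and shut the copy off. Confirm protein loss and track growth against expressing cultures.
4. List a gene as required only when verified loss stops growth, ideally confirmed by a second method because depletion can mislead.

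Retest combined deletions, since paralogues may be covering for one another.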